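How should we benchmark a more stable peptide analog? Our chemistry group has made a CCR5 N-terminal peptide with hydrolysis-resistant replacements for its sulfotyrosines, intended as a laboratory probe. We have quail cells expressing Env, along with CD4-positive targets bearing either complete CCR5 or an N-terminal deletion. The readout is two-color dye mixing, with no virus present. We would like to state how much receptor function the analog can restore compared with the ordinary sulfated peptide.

Give each compound the whole of a warm but nonfusing preincubation in which to work. Sulfated peptide binds fast, whereas the following engagement of deleted CCR5 appears to take hours and require bound peptide. Time spent without the compound therefore does not advance it. Going straight to 37°C can also leave rescue severalfold too low, probably because Env inactivates during assembly.

1. Measure surface coreceptor with an antibody whose epitope both forms retain. Match the levels or report them, as even a twofold gap can strongly affect assembly.
2. Find the highest temperature that prevents fusion for each target, testing the deletion with each compound. Anticipate about 27°C for the deletion and 18°C for complete CCR5. Do not put everything at 18°C, where the deletion engages poorly.
3. Add compound as you mix effectors and targets, starting at 200 μM. Also prepare both targets without compound.
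4. Keep each plate at its own arrest temperature for two hours.
5. Just before warming, give control wells a saturating gp41 fusion inhibitor. If their dyes mix appreciably, repeat with a cooler hold.
6. Move to 37°C for two hours, leaving the compounds in place, and image.
7. Compute F = fused cells / (fused cells + unfused targets touching an effector). For each compound, percent rescue = 100 × [F(deletion with compound) − F(deletion alone)] / F(complete CCR5).
8. Check the benefit against wells started at 37°C and wells dosed only for the hold's final 30 minutes.
9. Vary the hold length until each compound's rescue levels off.

The last two steps matter because the timing is based on a single wild-type Env, the preference for 27°C comes from a peptide-independent variant, and your analog may behave differently. Expect less gain if your Env already uses peptide well. Present the values as rescue capacity under favorable conditions, since they do not measure efficiency at body temperature.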